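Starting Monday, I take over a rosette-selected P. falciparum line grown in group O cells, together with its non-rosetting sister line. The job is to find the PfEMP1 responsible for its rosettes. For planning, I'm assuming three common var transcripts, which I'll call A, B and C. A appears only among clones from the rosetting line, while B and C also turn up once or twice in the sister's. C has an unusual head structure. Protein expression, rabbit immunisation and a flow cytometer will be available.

All three need functional tests. A looks the obvious choice, but a small clone set can't tell me whether it is absent from the sister line or merely rare. Even if anti-A stains nearly all mature infected cells, B or C could be the adhesin. That outcome is known from one culture-adapted line, while in other lines the exclusive transcript does encode a binder. Staining won't tell me which kind I have.

First, I'll check the profiles of both lines and retain everything abundant and enriched. That includes C, since some rosetting variants lack the classical head structures.

Second, I'll express the three NTS-DBLα domains, raise IgG to each, and stain live infected cells from both lines. If two antibodies each stain most cells, the cells might be displaying both variants. Cross-reactivity is less likely but not excluded, so I'll repeat with antibodies to the adjacent CIDR domains. A matching pattern would count against cross-reactivity without saying anything about adhesion.

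Third, I'll incubate each domain with uninfected erythrocytes at 100 µg/ml for one hour on ice, add domain-specific IgG, and read binding by flow cytometry. Known binding and non-binding domains go in the same run.

Fourth, I'll compare the three antibodies for rosette disruption across 0.1–100 µg/ml, for one hour at 37°C, with irrelevant and non-immune IgG as controls. A blocking antibody should abolish rosettes at 10–100 µg/ml. Failure here isn't enough to reject a variant, because in at least one case antibodies against a real binding domain don't block.

If nothing blocks, or rosetting falls too low to score, I'll rely mainly on erythrocyte binding. Any variant that binds stays. Any that fails both assays while a rival passes is set aside, even if it is A. My firmest assignment will go to a variant whose domain binds and whose antibody breaks up the rosettes.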